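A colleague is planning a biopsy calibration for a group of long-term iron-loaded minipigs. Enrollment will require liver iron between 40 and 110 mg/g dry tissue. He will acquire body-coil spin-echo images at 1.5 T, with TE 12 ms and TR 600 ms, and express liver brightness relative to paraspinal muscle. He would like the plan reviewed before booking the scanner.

Most people would start with the liver/muscle ratio, and here they would be right. Dividing by muscle does cost precision in minipigs on at least one 1.5 T machine at TE 12 ms and TR 300–1000 ms, but that applies up to 34 mg/g. His animals will all lie above this, in a range where the penalty vanishes and the ratio still cancels arbitrary scaling.

He should divide mean liver signal by mean muscle signal from the same slice and regress ln(biopsy iron) on the result. The plan can go ahead unchanged.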